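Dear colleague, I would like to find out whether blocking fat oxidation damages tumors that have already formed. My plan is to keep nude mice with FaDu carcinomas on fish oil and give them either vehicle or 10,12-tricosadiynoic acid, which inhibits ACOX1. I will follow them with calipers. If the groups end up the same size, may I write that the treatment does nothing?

No, because in this very model and diet the inhibitor leaves fewer non-necrotic cancer cells in sections while caliper size shows no detectable change. Harvest both groups after equal treatment times, then fix and section the tumors. Stain for pan-keratin to mark cancer cells, add a nuclear stain, and count non-necrotic, positive cells across whole sections, blind to treatment. Recut if the difference tracks tearing. How closely these counts reflect the whole tumor's cancer burden remains uncertain, so present counts and size together and base your conclusion on the pair.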